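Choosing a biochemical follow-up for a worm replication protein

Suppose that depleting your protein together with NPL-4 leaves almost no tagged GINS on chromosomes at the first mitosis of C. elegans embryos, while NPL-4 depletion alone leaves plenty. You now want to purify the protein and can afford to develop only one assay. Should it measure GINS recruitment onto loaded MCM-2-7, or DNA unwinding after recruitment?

The mitotic images cannot choose between these assays. SLD-2 works after GINS and CDC-45 arrive, and its depletion can produce the same picture, so you risk spending months on the wrong step.

Verify the knockdown, then image GINS and histone in individual embryos from meiosis II through mitosis under npl-4 RNAi. Run npl-4 RNAi alone and the DNSN-1 and SLD-2 depletions alongside. Look most closely at the female pronucleus while its chromosomes are condensed. A delay in decondensation is insufficient by itself, as either defect can cause one.

- If the DNSN-1 and SLD-2 controls look alike at this stage, fix the depletion or imaging before choosing anything.
- If decondensation is late and GINS never appears, check licensing. Normal MCM-2-7 loading makes failed assembly the better reading, so develop the recruitment assay.
- If decondensation is late and GINS stays bound during the delay, suspect failed activation and set the mitotic result aside. Confirm that CDC-45 is bound and early EdU incorporation is low, then develop the unwinding assay.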